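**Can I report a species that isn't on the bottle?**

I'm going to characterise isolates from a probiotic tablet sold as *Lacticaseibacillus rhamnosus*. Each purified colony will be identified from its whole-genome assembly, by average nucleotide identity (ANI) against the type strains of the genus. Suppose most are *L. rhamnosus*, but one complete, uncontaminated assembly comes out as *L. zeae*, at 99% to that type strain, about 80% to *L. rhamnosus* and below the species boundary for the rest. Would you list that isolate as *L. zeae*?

**Best answer**

Yes, I would take that identification as it stands.

There is one setting in which an *L. zeae* result from such a tablet usually means something else. When supplement colonies are spotted directly for MALDI-TOF, on a Microflex LT with the stock Biotyper 3.1.66 library, some *L. rhamnosus* isolates get labelled *L. zeae* with scores of 1.700–1.999, and their real species fails to appear in the top hits. A call like that is treated as probable *L. rhamnosus* and settled with a PCR specific for it.

That error arises in matching a protein spectrum to a spectral library, and your name would come from the genome, with no spectrum involved. ANI distinguishes these two species easily. The usual species boundary is about 95–96%, so 99% puts your isolate comfortably within *L. zeae*, and 80% rules out *L. rhamnosus*.

List the isolate as *L. zeae*, give its ANI value as you normally would, and state that you recovered it alongside the declared species.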